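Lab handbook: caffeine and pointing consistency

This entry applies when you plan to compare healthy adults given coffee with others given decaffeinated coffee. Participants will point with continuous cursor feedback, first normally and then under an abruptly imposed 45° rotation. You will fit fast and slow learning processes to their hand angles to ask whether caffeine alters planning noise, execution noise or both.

1. Make fast planning variance s² + κ²(m² + P), leaving slow planning variance at s². Fit κ, and derive the fast state's mean m and variance P solely from the model and schedule. Variability increases with training, and a constant, equal-planning-variance fit yields roughly 50% more execution variance than this one.

2. Fit with a generalized Kalman filter, because execution noise enters both movement and update. It is practical, though not known to beat standard filtering. Catch coding mistakes by matching its likelihood to the full output covariance calculation.

3. Repeat with scaling by recent error, since the true driver has yet to be identified.

4. Plot each group's average residual variance and lag-one autocovariance over 21-trial moving windows against the predictions. AIC poorly separates the noise sources, but planning fluctuations persist while execution fluctuations trigger reversals.

5. Choose at rotation onset. Stay with constant noise if it captures both plots. When variance increases, vary execution noise if autocovariance decreases, and planning noise if it also increases. Only then test for a caffeine effect.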